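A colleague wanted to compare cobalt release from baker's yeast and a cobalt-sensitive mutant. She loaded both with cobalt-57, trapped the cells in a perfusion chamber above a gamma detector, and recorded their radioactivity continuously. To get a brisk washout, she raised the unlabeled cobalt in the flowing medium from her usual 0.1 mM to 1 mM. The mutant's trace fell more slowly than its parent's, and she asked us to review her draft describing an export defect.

The conclusion is premature, because the perfusate also doses the cells. Near their inhibitory concentration, incoming cobalt may impair them or dilute their internal label, slowing washout without reducing total export. The detector cannot see that cobalt.

She should measure each strain's half-inhibitory concentration for growth, repeat at about a tenth of it and at neighboring doses, and measure cellular cobalt by ICP-MS before and after perfusion. If washout slows while cobalt soars, she should use a lower dose. The evidence comes from bacterial zinc, so yeast needs this check.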